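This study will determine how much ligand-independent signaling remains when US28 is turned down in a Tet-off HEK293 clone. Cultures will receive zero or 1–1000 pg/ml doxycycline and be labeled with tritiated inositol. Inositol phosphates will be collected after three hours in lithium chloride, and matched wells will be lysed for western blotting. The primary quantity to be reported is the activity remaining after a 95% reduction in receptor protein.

Constitutive US28 signaling falls far more slowly than US28 protein, as though the receptor were present in large excess. A tenfold loss should leave around half the activity, so we will not assume proportionality.

Counts will be normalized to total incorporated label. Remaining activity will be S = (treated − background)/(untreated − background), with background defined by receptor-negative cells because maximal repression may leak. Remaining protein, R, will be read against serial lysate dilutions at several exposures. Blank lanes will be recorded as below the detection limit and never as zero, since such cultures can still signal substantially.

We will fit S = R(1 + K)/(R + K), with K denoting relative expression at half the plateau, and report S at R = 0.05. A provisional K of 0.1 predicts a little over a third of the activity. That value is thinly supported and will be replaced by ours. If the model fits poorly at low expression, we will interpolate between neighboring measurements.

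A coupling-defective control will test specificity, and a lithium chloride time course will test for substrate depletion.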